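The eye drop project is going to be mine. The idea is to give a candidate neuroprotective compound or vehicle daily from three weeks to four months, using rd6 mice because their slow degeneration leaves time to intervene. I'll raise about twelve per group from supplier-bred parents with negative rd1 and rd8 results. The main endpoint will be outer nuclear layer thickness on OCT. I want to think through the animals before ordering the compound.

Everything here depends on the degeneration really being slow. Supplier-derived rd6 colonies can have Pde6b rd10 in them, and a negative rd1 result says nothing about that, since rd1 is in exon 7 and rd10 in exon 13. I don't know how widespread it is, as the evidence comes from a single colony, but one more amplicon per parent is cheap beside months of dosing.

A carrier pair would give me about one homozygote in four, and those mice normally have no outer nuclear layer left at six weeks. With groups of twelve, a few extra in the vehicle arm could make useless drops look protective. A few extra in the treated arm could hide a real benefit.

Were genotyping impossible, I'd scan offspring at four and six weeks and retire both parents of any with severe thinning or detachment, though that would leave other carriers unidentified. We have Sanger access, so I'll sequence exon 13 now and inspect the coding strand for c.1678C>T. I'll mate only C/C animals and randomize their pups within litters.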